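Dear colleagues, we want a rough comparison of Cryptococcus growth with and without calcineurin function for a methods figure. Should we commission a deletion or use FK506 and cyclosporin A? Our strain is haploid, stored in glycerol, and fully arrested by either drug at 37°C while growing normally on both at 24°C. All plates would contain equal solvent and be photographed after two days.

Solvent damage is the usual concern, but your matched plates account for it.

You would be relying on two reagents that must both act inside the cell, and a common barrier can make such a pair agree falsely. In tolerant strains, these drugs can leave growth that deletion would reduce, probably because neither inhibits calcineurin fully.

That underestimate requires growth to persist under treatment. Yours stops completely, so there is no further growth defect for the drugs to conceal, and in sensitive strains they can approximate deletion well. Use the inhibitors. Spot fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, and photograph after 48 hours at both temperatures.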